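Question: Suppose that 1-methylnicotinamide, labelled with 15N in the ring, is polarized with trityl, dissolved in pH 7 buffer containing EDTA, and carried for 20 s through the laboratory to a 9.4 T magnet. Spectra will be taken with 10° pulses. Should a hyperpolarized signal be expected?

Model answer: Relaxation by traces of paramagnetic metal is a common fear, but the EDTA is there to bind them.

The plan recalls cases in which a site that trades protons with its solvent loses its polarization between magnets. Unmodified nicotinamide can arrive almost blank from neutral buffer, and exchange at its ring nitrogen is the suspected cause. It can be saved by ordinary water at pH 12–13, far above its pKa, but not by D2O. Reports on this are mixed, so users of that compound should test it themselves.

Such exchange requires a nitrogen that can accept a proton. In this molecule the methyl group occupies that position, and the methylated compound is known to survive neutral transfer. A signal should therefore be expected, reduced by ordinary relaxation. Run the experiment at pH 7 as planned, and confirm the enhancement against the usual thermal reference.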